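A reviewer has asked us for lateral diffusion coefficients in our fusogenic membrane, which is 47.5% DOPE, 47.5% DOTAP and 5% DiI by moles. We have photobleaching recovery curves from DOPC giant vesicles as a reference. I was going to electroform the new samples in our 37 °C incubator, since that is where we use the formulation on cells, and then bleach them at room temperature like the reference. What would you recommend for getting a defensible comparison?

Your comparison depends on moving the growth step out of the incubator and down to 3 ± 1 °C. With 5% DiI, this mixture is rich in interbilayer connections and inverted micellar structures at 37 °C, and connections can arise even on the bench. Although fluid, it gives essentially no vesicles worth bleaching, and stronger fields do not replace cooling. The cold mixture is lamellar, which is the likely, though unproven, reason that it swells.

Form the vesicles for three hours in 150 mM sucrose on nitrogen-plasma-treated ITO, checking the temperature at the chamber. Find a suitable amplitude by going progressively above your DOPC voltage in chilled runs. Let them sediment through matched glucose onto avidin-coated glass for 30 minutes at 20 °C, and ignore anything still floating.

Bleach at room temperature, using the same geometry and recovery model as for your reference and a fixed delay after harvesting. Retain vesicles with bright fluid domains, but fit those regions separately. Give the reviewer both the preparation and measurement temperatures.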